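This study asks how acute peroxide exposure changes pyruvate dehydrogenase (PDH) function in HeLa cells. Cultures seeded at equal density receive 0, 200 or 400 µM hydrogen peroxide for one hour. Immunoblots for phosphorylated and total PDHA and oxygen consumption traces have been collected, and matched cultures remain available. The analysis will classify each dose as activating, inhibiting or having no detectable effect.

Reversible oxidation of three DLAT cysteines can suppress PDH even when inhibitory PDHA phosphorylation declines. We therefore predict inhibition. Neither blots nor oxygen traces will determine classification, since glutamine-driven respiration can also mimic activation.

The primary endpoint will be directly assayed activity per milligram of mitochondrial protein, divided by the untreated value. Preparations will contain phosphatase inhibitors and exclude reductants that could reverse oxidation. Ratios reliably below one will indicate inhibition. Respiration will be remeasured with and without glutaminase inhibition. Because reports conflict, analysts must verify the predicted direction at each dose.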